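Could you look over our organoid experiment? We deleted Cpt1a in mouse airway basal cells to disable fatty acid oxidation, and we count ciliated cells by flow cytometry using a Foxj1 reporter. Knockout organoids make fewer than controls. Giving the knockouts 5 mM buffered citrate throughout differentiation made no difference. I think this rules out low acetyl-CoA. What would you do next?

Only your knockouts received citrate, so you cannot tell whether normal organoids would differentiate in it. Citrate or acetate at that concentration can block airway differentiation even when buffered, perhaps by feeding back on fat oxidation. That could conceal a rescue whether you use a drug or a deletion, and whether you count cells or transcripts.

Before assaying metabolites, grow both genotypes with and without citrate in three or more independent preparations, balancing sodium and pH. Take mean log ciliated fractions for controls (V), knockouts (I), supplemented controls (S), and supplemented knockouts (B). Compare the rescue, (B − I)/(V − I), with its approximate maximum, (S − I)/(V − I). A maximum near zero means you have ruled out nothing. Titrate downward, knowing that no dose may work.

Also inhibit SLC25A1 or ATP citrate lyase in control organoids. Losing ciliated cells without losing viability would be consistent with a cytosolic acetyl-CoA shortage. Experience differs between labs and may not transfer to organoids, so check that histone acetylation falls, and try knockdown or BMS-303141 before believing a negative.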